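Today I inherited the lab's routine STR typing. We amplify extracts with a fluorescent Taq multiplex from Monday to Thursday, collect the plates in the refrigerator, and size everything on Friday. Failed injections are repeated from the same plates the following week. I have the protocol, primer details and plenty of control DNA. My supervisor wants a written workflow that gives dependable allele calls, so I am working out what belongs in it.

The standard practice is to drive A-tailing to completion and refrigerate, which wrongly assumes that the enzyme has then finished. Taq can go on to attach another untemplated base in the cold. The proper peak, N, shrinks as N+1 grows. At a vulnerable locus, Monday's plate could show an extra peak a fifth to a third of N's height by Friday. Left out for days, it might show only N+1, and I could report a false off-ladder allele.

My biggest change will be to stop every reaction when it leaves the cycler. Here is the order I need.

1. I will take an aliquot for immediate injection, so that I have reference sizes.
2. I will freeze the rest at −20°C without delay. Alternatively, I can add three volumes of formamide or bring EDTA to about 3 mM. At 1 mM, too much magnesium stays available. I trust these measures for roughly a week, so later repeats need checking.
3. I will trim polymerase and final extension to the least that clears N−1, the incompletely tailed peak. Pushing either further feeds N+1.
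4. I will look at each unlabeled primer's 5′ end. The tendency runs G ≥ A > C > T, though that is only a clue. Tails meant to improve adenylation may need to come off.
5. I will store control product with and without stabilization for our longest realistic delay. At each locus, peak heights give the converted fraction, H(N+1)/[H(N) + H(N+1)]. If only untreated product climbs, active enzyme is the likely cause.

That last step is necessary because the evidence is narrow and formulations differ. A peak that survives fresh formamide and heat is unlikely to be a folding artifact, but denaturing will not repair it. I will check even tidy single peaks against their reference sizes, and use the original trace or a new PCR whenever they have moved.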